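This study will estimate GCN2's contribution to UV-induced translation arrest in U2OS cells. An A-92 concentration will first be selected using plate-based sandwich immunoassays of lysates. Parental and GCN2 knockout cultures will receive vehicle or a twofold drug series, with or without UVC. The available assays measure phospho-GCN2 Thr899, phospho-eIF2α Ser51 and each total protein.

Both phospho/total ratios will be plotted against concentration. Selection by Thr899 alone risks overdosing, because A-92 can suppress the eIF2α response while that site remains phosphorylated, perhaps through residual kinase activity or perhaps through slow turnover of earlier phosphate. As this separation varies among laboratories, we will check for it here. If the curves coincide, either may guide selection. Otherwise, we will first take forward the lowest concentration that brings irradiated cells' eIF2α ratio to the irradiated knockout level without increasing it in unirradiated cells.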